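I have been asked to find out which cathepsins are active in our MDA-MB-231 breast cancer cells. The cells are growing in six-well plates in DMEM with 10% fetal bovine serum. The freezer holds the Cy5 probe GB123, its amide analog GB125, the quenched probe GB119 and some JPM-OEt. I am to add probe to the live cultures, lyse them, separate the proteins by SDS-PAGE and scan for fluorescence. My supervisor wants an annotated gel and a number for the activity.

What catches my attention is the 10% serum, which will be in the wells together with the probe. Non-quenched Cy5 probes of this family label serum albumin without using their warhead, and the signal survives a denaturing gel. I should therefore expect a strong band near 66 kDa with both GB123 and GB125. If I assumed that SDS strips away everything the warhead has not attached, I would mistake that band for a target, or decide that someone had mixed up the tubes.

My plan has five steps.

1. I will pretreat paired wells for one hour with 50 µM JPM-OEt or 0.1% DMSO, to test dependence on protease activity.
2. I will give each pair one of the three probes at 1 µM for four hours, and keep a vehicle-only well. GB125 answers the separate question of whether labeling needs the warhead.
3. I will wash and lyse the cells, load equal protein and scan the entire gel.
4. I will check the pattern. Vehicle should be essentially blank. GB123 should show cathepsins B and L at roughly 24–35 kDa, which mostly vanish with inhibitor while albumin stays. GB125 should show albumin without cathepsins. GB119 should show mainly cathepsin L and only faint albumin.
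5. I will measure individually the bands that JPM-OEt suppresses and GB125 fails to label. A lane total would count albumin as activity. If GB125 labels anything of cathepsin size, I will investigate before scoring it.

GB119 is my fallback if background interferes, although it may miss cathepsin B. The evidence for the albumin pattern is qualitative and limited to this probe family, so I must measure its contribution on my own gel. Running probe incubated in complete medium without cells would be a sensible, though unvalidated, check that the upper band comes from serum.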